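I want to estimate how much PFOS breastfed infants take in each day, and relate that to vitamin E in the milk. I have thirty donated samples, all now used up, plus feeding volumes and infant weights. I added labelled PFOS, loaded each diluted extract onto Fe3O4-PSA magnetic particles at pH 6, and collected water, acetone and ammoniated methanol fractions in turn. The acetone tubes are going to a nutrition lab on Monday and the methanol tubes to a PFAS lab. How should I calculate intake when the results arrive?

Most people would multiply the concentration reported from the methanol tubes by daily milk consumption and divide by body weight. Here that could give falsely low intakes or a string of non-detects, because your PFOS is probably in the tubes bound for the nutrition lab.

Unlike a weak anion-exchange cartridge, Fe3O4-PSA gives up long-chain PFAS to plain acetone in about half a minute. The later ammoniated methanol probably collected only what was left. Labelled PFOS cannot rescue a fraction in which both it and the native compound are barely detectable.

1. Stop Monday's shipment and keep every fraction.
2. Check the split on your own particles, since it is inferred and the evidence comes from one laboratory. Put blanks, unspiked milk and spiked control milk through your exact sequence. Add labelled standards to each fraction after elution, so that losses stay visible.
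3. Calculate each fraction's recovery as 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot used.
4. Decide which measurement has priority. Vitamin E probably entered the acetone too, although its recovery is unknown. With no milk left, it needs a measured portion of that eluate. If you cannot spare one, I would protect the PFOS result.
5. Unless the controls say otherwise, send the acetone fraction to the PFAS lab in polypropylene, free of PTFE liners and other fluoropolymers. Have it evaporated nearly to dryness under nitrogen and redissolved in 200 µL of methanol. Tell the lab that it may contain fat.
6. Confirm that controls given labelled standard at the start show corrected recoveries of 70–120% and relative standard deviations below 20%.
7. Calculate intake in ng/kg/day as milk concentration in ng/g × milk consumed in g/day ÷ infant weight in kg. Convert feeding volumes to mass using about 1.03 g/mL.

Attempt the vitamin E comparison only if control milk shows that the vitamin is also recovered reliably.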